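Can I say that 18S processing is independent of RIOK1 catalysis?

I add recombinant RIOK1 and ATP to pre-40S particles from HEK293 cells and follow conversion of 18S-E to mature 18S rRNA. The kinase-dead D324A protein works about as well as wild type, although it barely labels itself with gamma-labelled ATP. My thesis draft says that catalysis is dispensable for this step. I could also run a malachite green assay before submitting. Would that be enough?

Best answer: Test whether D324A splits a single ATP while it is on the particle. Incubate the complex with alpha-labelled ATP, keeping enzyme in excess over nucleotide, then denature the whole sample and separate ADP from ATP by thin-layer chromatography. Include wild type and particles without added RIOK1. Denaturing is essential because it frees any ADP held in the site.

Your labelling assay cannot exclude that event, and malachite green could miss it too. An enzyme that cleaves once and keeps the products releases no phosphate, yet once may be all a particle needs. D324A on matured 40S subunits does appear to hold ADP and a phospho-aspartate. That assignment rests on cryo-EM density and gives no rate of formation, so take a time course. If you have your own map, compare the fit of ATP with that of ADP plus a phosphorylated residue.

Then work out what processing requires.

1. Start with uncleaved particles, as those pulled down through D324A may be mostly mature already. RPS26 depletion enriches the right stage. Try adding RPS26 back, since ATP alone gives only partial cleavage.

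2. Give each protein buffer, 1 mM ATP or 1 mM AMP-PNP for an hour.

3. Shorten the RNA with a targeting oligonucleotide and RNase H, run a denaturing gel, and compare 18S/(18S + 18S-E) with the buffer lane.

4. Rest your hydrolysis argument on the non-hydrolysable AMP-PNP. If it stimulates, binding is probably the trigger. If it fails, it may simply be a poor mimic.

5. Reisolate the particles and measure RIOK1 relative to a core ribosomal protein. Accumulation of D324A on finished subunits would indicate a release defect.

For now, write: "D324A supports 18S-E processing, so repeated ATP turnover appears unnecessary. A requirement for ATP binding or a single cleavage remains possible."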